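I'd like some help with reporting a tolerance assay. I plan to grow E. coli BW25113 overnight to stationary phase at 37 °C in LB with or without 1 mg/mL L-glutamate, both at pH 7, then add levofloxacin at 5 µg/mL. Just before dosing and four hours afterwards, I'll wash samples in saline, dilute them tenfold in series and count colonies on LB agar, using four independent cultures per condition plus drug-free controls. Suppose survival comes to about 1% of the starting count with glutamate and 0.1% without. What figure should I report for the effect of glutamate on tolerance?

Glutamate is a nutrient, so it could change cell density or the time of entry into stationary phase. However, 1 mg/mL is roughly 7 mM, a modest addition to LB, which already contains about 15 g/L of digests rich in glutamate. Any yield change should be far below tenfold, and dividing by each culture's starting count removes its arithmetical effect. Both overnight cultures should have stopped growing, which the drug-free controls will show.

Glutamate consumption can also make the medium more alkaline, and levofloxacin activity depends on pH. Yet both cultures start at pH 7 and both become alkaline through amino acid breakdown, so the extra shift is probably a few tenths of a unit at most. That is unlikely to account for the difference, and a reading at dosing would document it. Neutralisation adds only a few millimolar counterions, which is small beside the salt in LB.

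Drug carried onto the agar could suppress survivors, but the saline wash and the dilutions needed to count them should leave it well below inhibitory levels. Saline handling and recovery on LB are the same for both groups, with little reason to favour either.

The figure to report is therefore about tenfold higher survival with glutamate, or 1 log10 less killing: 1% versus 0.1% after four hours in 5 µg/mL levofloxacin. The confidence interval should come from the log survival fractions of the four cultures per condition. This describes survival at that dose and time, rather than a tenfold change in killing rate or MIC.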